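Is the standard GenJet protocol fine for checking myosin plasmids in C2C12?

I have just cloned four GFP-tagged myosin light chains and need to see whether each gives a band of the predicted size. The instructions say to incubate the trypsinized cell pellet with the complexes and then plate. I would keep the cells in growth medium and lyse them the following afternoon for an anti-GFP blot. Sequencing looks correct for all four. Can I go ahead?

Yes, follow the instructions as written. The reason to avoid GenJet's suspension protocol in some C2C12 work is that it hampers myotube formation, leaving little expression in cultures meant to differentiate. You are harvesting myoblasts from growth medium a day after plating, so your result does not rely on any cell fusing, even though the proteins are myosin subunits. Run the four lysates beside untransfected and GFP-only controls, and look for bands at each light chain's mass plus about 27 kDa for the tag.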